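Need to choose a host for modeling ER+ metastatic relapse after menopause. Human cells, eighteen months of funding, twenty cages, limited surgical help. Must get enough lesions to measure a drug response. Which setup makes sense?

I'd use intact NSG females over a year old, without estradiol. Aged hosts can support brain and body metastases from some lines that need estradiol in young mice. You get low estrogen and an aging niche without surgery, though not true menopause. Order the oldest retired breeders available now. Standard pellets would undo the postmenopausal setting and cause bladder problems.

For bone relapse, inject about 200,000 to 500,000 luciferase-labeled cells through the caudal artery. Use 100,000 intracardiac if you need brain or multiorgan disease. Take is uncertain for each line and site, so try an FGFR1-amplified line rather than relying on MCF7, which colonizes brain poorly.

Spend five months and six cages on a pilot with eight mice per group: aged unsupplemented, and vendor-ovariectomized at four to six months with or without low-dose estradiol in drinking water (try around 1 µg/mL). Follow them for 16 weeks, imaging head and body separately with humane endpoints for systemic burden. Check drug tolerability, uterine weights and lesion ER.

Proceed with a condition giving at least 60 to 70% take. Inject about 20 per arm to enroll 12 to 15, or 30 if aged, since you may lose a third. Randomize once signal rises on consecutive scans. Aging mice during the pilot leaves time for a drug study and probably a repeat.

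If lesions are too scarce, establish them on estradiol and withdraw it before treatment. For relapse after aromatase inhibitors, I'd start with ESR1 Y537S or D538G cells, which grow without supplementation.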